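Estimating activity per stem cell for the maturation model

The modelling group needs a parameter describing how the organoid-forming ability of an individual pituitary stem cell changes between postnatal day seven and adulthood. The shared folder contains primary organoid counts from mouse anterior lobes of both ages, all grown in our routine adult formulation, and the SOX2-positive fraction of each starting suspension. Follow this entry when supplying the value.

These counts arise when stem cells respond to a particular medium, so they reflect both the cells and the recipe. The rich adult formulation restrains neonatal outgrowth. Dividing those depressed counts by the larger neonatal stem cell fraction can even make young stem cells look weaker.

1. Collect new counts, splitting three or more independent suspensions per age between routine and reduced medium. Arithmetic cannot recover suppressed growth.
2. For reduced medium, add only RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin, at routine doses, to the supplemented serum-free base. This retains what neonatal cells require.
3. Plate 10,000 cells per dome and score everything on one schedule before passage, keeping conditions comparable.
4. Test the age-by-medium interaction with preparation as a random effect. Look for a large neonatal gain with steady adult yield, as adult losses inflate the ratio.
5. Measure each suspension's SOX2-positive fraction and calculate organoids ÷ (cells seeded × that fraction), separating activity from abundance.
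6. Supply the reduced-medium age ratio, with the routine-medium ratio alongside. Label it approximate and medium-dependent, because the supporting evidence is narrow.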